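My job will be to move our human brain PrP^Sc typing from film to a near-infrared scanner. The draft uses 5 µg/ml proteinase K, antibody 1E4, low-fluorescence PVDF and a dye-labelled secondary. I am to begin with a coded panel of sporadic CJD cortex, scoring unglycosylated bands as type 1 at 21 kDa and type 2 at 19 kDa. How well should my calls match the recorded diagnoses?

Membrane glow is the usual concern with fluorescence, but the chosen PVDF takes care of that.

I'm less comfortable that distance travelled is my sole evidence of identity in a partly digested mixture. Unlike molecules can travel equally far, and then the familiar one is assumed. Microbiologists undercount large plasmids that way, when a nuclease opens a circular one and it settles on the band of a linear neighbour.

For me the familiar species is type 2. On film, after such light digestion, 1E4 can also show a 19 kDa band from type 1 or from protease-sensitive abnormal PrP. The explanation is probably a short, vulnerable fragment that the antibody detects especially well. The evidence is thin, and I can only suspect that it carries over to fluorescence. Still, I should anticipate too many type 2 calls, which I might wrongly blame on the scanner or the records.

Since too little enzyme can make the fragment appear 2 kDa smaller, the draft cannot establish type. Before touching the panel, I'll take type 1, type 2 and non-CJD controls through 0, 5, 10, 25, 50 and 100 µg/ml, for an hour at 37 °C, probing with both 1E4 and 3F4. I need doses where they read 21 kDa, 19 kDa and blank, most likely 50 or more. Then I'll run the panel through that series and score only the bands that persist at those doses.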